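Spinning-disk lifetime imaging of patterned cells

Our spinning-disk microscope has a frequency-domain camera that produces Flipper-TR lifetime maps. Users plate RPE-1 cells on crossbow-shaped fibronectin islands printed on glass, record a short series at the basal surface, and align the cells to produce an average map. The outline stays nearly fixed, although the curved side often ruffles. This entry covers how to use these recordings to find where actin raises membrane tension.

1. Prepare a second dish with identical patterns, and arrest actin with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. This baseline matters most. Membrane adhered to glass reads roughly 0.25 ns below free membrane, and any optical section at the base catches free membrane at the outline. A 1–2 µm high-lifetime border therefore appears even without actin activity.
2. Image about 3 µm higher too, and segment the upper membrane, to measure that offset on this camera.
3. Profile ruffling and still sectors separately, going at least 10 µm inward where possible. A stationary edge that ruffles can sustain a gradient.
4. Find where the arrested profile flattens, because this gives the border's width with our optics.
5. Compute Δτ(d) = τ_untreated(d) − τ_arrested(d) at each distance d from the outline. Identical shapes let the shared border cancel.
6. Compare slopes and absolute lifetimes past the border. Actin-driven tension gives a roughly linear fall over about 10 µm, whereas an edge peak alone proves nothing about actin.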